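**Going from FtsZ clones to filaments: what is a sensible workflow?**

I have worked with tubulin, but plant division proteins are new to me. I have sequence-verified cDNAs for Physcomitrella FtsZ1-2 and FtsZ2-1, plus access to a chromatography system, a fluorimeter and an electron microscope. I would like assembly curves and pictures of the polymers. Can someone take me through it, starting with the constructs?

The usual route is a standard FtsZ buffer at pH 6.5–7.5, with more KCl if the protein misbehaves. Both choices drive these two proteins out of solution. Arabidopsis FtsZ tolerates conventional buffers, but neither its protocols nor stromal conditions transfer well. **Your biggest gain comes from working around pH 10 with modest salt.**

1. Delete the predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1. Attach a cleavable N-terminal His₆-SUMO tag and express by autoinduction at 22–25 °C.
2. Break the cells and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Set the pH with KOH because sodium inhibits activity. Cleave the tag with 0.5 mM GDP present for stability.
3. Before gel filtration or dialysis, exchange a little of each isoform into pH 9.5 with 150 mM KCl and into pH 10.5 with 50 mM KCl. Spin, and choose whichever leaves more in the supernatant. It is unsettled which suits which.
4. Assemble at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Add 5 mM GTP to 7.5 µM protein and watch scattering at 350 nm. You need more than about 2 µM protein. Single isoforms lag, and you should not expect disassembly within ten minutes. Hurrying them with acid or potassium causes precipitation.
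5. After 5–10 minutes, adsorb a sample to a grid for 30 seconds, leaving the glycerol in. Wash three times with water and stain with 2% uranyl acetate.
6. Repeat without GTP. Aggregates scatter too, so you need to see that filaments depend on nucleotide.

These conditions rest on limited evidence and may not be optimal, so start small. Report your rates as pH 10 values, which may differ from those in the plant.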